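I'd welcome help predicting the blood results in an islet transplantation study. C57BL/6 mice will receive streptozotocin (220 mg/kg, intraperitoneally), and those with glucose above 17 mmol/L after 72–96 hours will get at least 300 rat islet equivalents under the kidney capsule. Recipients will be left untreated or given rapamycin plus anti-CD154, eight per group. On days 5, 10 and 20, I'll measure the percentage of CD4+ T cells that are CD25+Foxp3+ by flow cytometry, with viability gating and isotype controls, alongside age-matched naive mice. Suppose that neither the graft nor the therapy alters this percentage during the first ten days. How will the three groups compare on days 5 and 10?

Streptozotocin is a DNA-alkylating agent that preferentially kills beta cells, but at 220 mg/kg it also damages lymphocytes, and the ensuing acute diabetes raises corticosterone, depleting them further. Regulatory T cells tend to withstand this better than conventional CD4+ cells, so their percentage can rise without any increase in their number.

Would that have faded before you sample? Days 5 and 10 fall only about 8–14 days after dosing, while lymphocyte recovery takes weeks, even once a graft corrects glucose. Both recipient groups share this exposure, and the naive mice do not.

I would therefore expect the untreated and treated recipients to resemble each other, with both above the naive mice, most clearly on day 5 and perhaps less so by day 10. The size of the gap is hard to predict, but it could easily be mistaken for a response to transplantation. Add a streptozotocin-only group, supported with insulin, take a sample just before grafting, and measure absolute counts to distinguish regulatory cell expansion from loss of other CD4+ cells.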